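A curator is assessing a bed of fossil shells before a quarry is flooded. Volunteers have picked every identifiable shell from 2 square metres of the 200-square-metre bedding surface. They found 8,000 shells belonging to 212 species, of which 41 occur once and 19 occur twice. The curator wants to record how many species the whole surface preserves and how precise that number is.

A hasty answer would claim nearly four times the precision that these shells allow, by giving the projected total Fisher's variance for a species count.

**Question 1. How many species does the surface hold?**

First test the logseries fit. Singletons are about twice as numerous as doubletons, as expected, but confirm this with a chi-squared test across abundance classes.

Take s = 212, n = 8,000, a = 2 and A = 200. Solving s = α ln(1 + n/α) numerically gives α ≈ 40. Then ω = aα/n = 0.01, and the total is S = α ln(1 + A/ω) ≈ 396.

**Question 2. What interval belongs on that estimate?**

Fisher's variance levels off at α ln 2, suggesting a standard error of 5.3 and a margin of ±10. It would give practically the same answer had the volunteers picked half the surface, although they picked only 1%.

Instead, calculate the unseen number U = S − s = 184, along with x = a/(a + ω) ≈ 0.995 and X = A/(A + ω) ≈ 1. Then

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x) ≈ 184 + 196 = 380.

The first term represents chance variation in the unseen species, and the second represents uncertainty in the fitted parameter. The standard error is 19.5. Multiplying by 1.96 gives 396 ± 38, or 358 to 434 species.

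**Question 3. How can the curator check it, and what does it omit?**

Compute p = ln(1 + a/ω)/ln(1 + A/ω) ≈ 0.535. Repeatedly draw a species count from Binomial(396, p), assign each detected species an abundance k ≥ 1 with probability proportional to xᵏ/k, and refit. The estimates should have a standard deviation near 19.5, and about 95% of the intervals should contain 396. Nonparametric estimators are no check, because they give lower bounds.

The interval omits clumping and model error. Lognormal abundances could inflate the estimate by half or more, and geometric ones could roughly double it. A good local fit cannot rule these out, and field support extends only to doubling the area, so label the result as conditional on the logseries.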